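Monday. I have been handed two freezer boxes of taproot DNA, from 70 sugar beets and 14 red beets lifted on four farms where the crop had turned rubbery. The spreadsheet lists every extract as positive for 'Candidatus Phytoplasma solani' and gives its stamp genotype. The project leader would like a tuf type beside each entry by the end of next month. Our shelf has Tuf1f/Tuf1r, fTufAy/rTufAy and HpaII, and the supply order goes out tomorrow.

What I need most is a product from every root, and our primers could leave me nearly half short. I will therefore order fusAF1, fusAF2 and tufBR1 now. Any extract with a faint or missing 940 bp band after the ordinary nested run will go straight into fusAF1/tufBR1, then semi-nested fusAF2/tufBR1, before I consider repeats. That should bring back most of them. A gradient on a known positive will give me annealing temperatures.

I also need TaiI, since HpaII would have me entering tuf-d as tuf-b. Each product gets two tubes, HpaII at 37°C and TaiI at 65°C, followed by 8% polyacrylamide. Product lengths differ between systems, so I must make tuf-a, tuf-b and tuf-d references with each.

I will sequence each multilocus genotype, random roots from each farm, and tuf-b samples with stamp sequences in the nettle cluster, which may be tuf-b2. Tuf-d without STOL gets rechecked. Roots that fail twice remain as partial genotypes.

The evidence on recovery is limited, so I will tally what each system types here.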